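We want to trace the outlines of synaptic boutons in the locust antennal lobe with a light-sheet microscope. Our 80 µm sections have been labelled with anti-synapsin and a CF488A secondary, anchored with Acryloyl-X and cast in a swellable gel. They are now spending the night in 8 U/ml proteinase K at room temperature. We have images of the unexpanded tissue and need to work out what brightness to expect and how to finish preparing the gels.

Suppose a bouton holds N fluorophores in volume V, and a fraction f survives gelation and digestion. Swelling by a linear factor E leaves a concentration of fN/(VE³). At E = 3.3, this is at most about 1/36 of the starting value, whichever microscope collects the light. Going directly into water therefore risks faint outlines.

Since resolution requires a large E, the useful term to raise is the numerator. Digested tissue can still bind antibody, perhaps through exposed epitopes or retained fragments of primary. Adding M fluorophores gives (fN + M)/(VE³), so stain a second time before swelling.

Rinse away the protease with PBS. Repeat anti-synapsin at its original strength and duration, typically 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum for two days at 4 °C. Wash, apply secondary at 1:250 in PBS with 1% goat serum for two more cold days, wash again and expand.

The derivation cannot predict M, and support is qualitative, from honeybee. Keep a once-stained locust gel to judge the gain.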